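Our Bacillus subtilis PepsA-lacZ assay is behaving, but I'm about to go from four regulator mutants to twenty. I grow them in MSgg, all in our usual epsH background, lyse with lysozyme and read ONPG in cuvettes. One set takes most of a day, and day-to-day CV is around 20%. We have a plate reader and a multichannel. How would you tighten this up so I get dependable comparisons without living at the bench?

Move to a kinetic 96-well assay, keeping epsH for the screen so OD stays trustworthy. Grow 0.5 mL MSgg cultures in well-shaken deep-well blocks, starting at OD600 0.02 from exponential precultures. At your usual growth stage, read OD600 and freeze 50 µL aliquots in assay plates.

Thaw, add 100 µL Z buffer with 0.3 mg/mL lysozyme and 0.1% Triton, and incubate for 30 minutes at 30°C. Add 30 µL of 4 mg/mL ONPG, read A420 every minute for 45 minutes, and divide the linear slope by OD600.

Run triplicates on three days, normalizing to the parent on each plate to cancel shared daily variation. Check your original four mutants first, since aeration shifts PepsA timing. If they disagree with your cuvette results, grow in tubes and assay in plates.

Blocking polysaccharide synthesis might change a regulator's effect on PepsA, so retest key hits and the parent in both backgrounds, normalizing to protein. Base biofilm conclusions on the strains with intact epsH.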